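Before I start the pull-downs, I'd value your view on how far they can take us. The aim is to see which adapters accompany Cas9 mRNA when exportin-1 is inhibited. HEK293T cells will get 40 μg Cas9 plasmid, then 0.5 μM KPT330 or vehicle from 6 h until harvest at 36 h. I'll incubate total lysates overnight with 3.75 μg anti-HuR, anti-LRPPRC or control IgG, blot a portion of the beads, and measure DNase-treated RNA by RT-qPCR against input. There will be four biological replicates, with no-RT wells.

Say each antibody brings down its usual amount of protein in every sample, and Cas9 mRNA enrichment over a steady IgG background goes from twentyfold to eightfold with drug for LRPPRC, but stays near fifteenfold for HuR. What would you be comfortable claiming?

The comparison assumes that each antibody samples its target equally well in drug and vehicle lysates. KPT330 could alter protein abundance or location, particularly for a shuttling protein such as HuR. However, total lysis largely removes location as a sampling difference, and the bead blots show equal recovery. A saturated antibody could conceal a larger LRPPRC pool, of which a smaller fraction was captured, but that pool would need to grow roughly 2.5-fold. This is unlikely and would be obvious in an input lane.

The drug might also lower Cas9 mRNA abundance. Normalising each pull-down to its own input accounts for that to a first approximation, while the steady IgG background excludes a shifting denominator. Unchanged HuR enrichment further argues against general RNA loss or poorer recovery from treated samples.

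A more relevant limit is that complexes can exchange during an overnight incubation without crosslinking. Much LRPPRC is mitochondrial, and lysis lets it meet RNAs it would not normally encounter. That could contribute to the absolute enrichment. Both arms undergo the same mixing, though, so producing a selective 60% fall would require an additional drug-dependent change in the lysates. Nothing here points to that, although a crosslinked pull-down would be needed to establish the association inside intact cells.

Provided the replicates agree, it is reasonable to claim that Cas9 mRNA co-immunoprecipitates with both proteins, and that KPT330 reduces its association with LRPPRC-containing complexes by about 60%, with no detectable change for HuR. This fits a role for LRPPRC in exportin-1-dependent handling of the transcript. It does not establish direct binding, show that LRPPRC carries the RNA out of the nucleus, or exclude a role for HuR. Testing the export function would take adapter depletion followed by nuclear and cytoplasmic Cas9 mRNA measurements.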